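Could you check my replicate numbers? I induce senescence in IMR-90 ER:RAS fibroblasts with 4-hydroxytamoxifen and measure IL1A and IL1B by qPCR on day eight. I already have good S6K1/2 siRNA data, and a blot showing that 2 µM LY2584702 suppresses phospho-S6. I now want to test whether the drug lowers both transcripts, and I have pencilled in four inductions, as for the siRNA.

Four will probably be too few. Phospho-S6 does not predict these transcripts: depleting either kinase lowers them while barely changing the marker, whereas LY2584702 suppresses the marker and lowers them only slightly. Set the siRNA effect aside and assume a 20% reduction, or 0.32 cycles, allowing for no detectable change. That figure is a judgment from thin evidence, so run a pilot, splitting each induction between vehicle and drug. With s as the standard deviation of paired ΔCt differences, plan 9.5(s/0.32)² + 3 pairs, about 18 if s is 0.4.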